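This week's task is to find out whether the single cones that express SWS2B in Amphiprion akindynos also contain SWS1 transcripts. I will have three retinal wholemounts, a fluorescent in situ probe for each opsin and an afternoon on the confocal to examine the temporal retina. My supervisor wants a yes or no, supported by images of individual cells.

If I were reporting cone densities, I'd want unhybridized retinas too, since label counts in this fish often come out low. But I'm only asking whether two transcripts share a cell, and that doesn't depend on finding every cone in an area. Hybridization is the right tool.

I'll locate SWS2B-positive single cones in well-labelled temporal fields, image the channels separately with the usual background and bleed-through controls, and look for SWS1 within the same cell outlines in thin optical sections. I'll go ahead with the three wholemounts.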